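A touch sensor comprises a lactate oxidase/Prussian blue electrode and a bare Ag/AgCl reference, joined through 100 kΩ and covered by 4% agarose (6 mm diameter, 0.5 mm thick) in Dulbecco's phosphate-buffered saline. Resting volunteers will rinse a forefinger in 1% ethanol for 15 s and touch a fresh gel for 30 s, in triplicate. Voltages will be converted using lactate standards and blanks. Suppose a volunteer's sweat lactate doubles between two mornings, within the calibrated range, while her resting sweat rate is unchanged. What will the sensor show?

Lactate diffuses from the finger through the gel to lactate oxidase, which generates hydrogen peroxide. Prussian blue catalyses peroxide reduction, driving a current through the 100 kΩ resistor, so the voltage tracks the amount of lactate collected.

The bare Ag/AgCl electrode responds to chloride, which sweat also supplies. However, the gel holds about 14 µl of saline at roughly 140 mM chloride, or about 2 µmol. A resting fingertip delivers at most roughly 0.1 µl of sweat to that area in 30 s, containing around 5 nmol of chloride. The gel's concentration therefore changes by less than 1%, moving the reference by about 0.1 mV or less, which is negligible.

With the same sweat rate, contact area and touch time, twice as much lactate enters the fresh gel on the second morning. The sensor will give a larger voltage response, and the blank-corrected, calibrated lactate reading will be about double, within the scatter of the triplicates. That reading represents lactate diluted into the gel, so it will be far below the concentration in sweat itself.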